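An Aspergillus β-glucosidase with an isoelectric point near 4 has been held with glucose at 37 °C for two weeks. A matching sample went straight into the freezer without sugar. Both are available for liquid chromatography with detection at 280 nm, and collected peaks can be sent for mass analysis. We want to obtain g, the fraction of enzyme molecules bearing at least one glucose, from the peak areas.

Use a boronate column with the least salt that gives repeatable results, starting from 100 mM ammonium acetate without magnesium, and elute with 400 mM sorbitol. The reasons follow from what enters each peak.

Let c be the probability that a glycated molecule binds, and n the probability that an unglycated one does. Let e be the share of bound protein that elutes, taken as equal for both. With equal absorptivities, the bound area B and flow-through area F are proportional to:

B = e[cg + n(1 − g)]

F = (1 − c)g + (1 − n)(1 − g).

We measure R = B/(B + F). When capture and elution are complete, this becomes:

R = g + n(1 − g).

Thus nonspecific binding matters most when true glycation is low. The traditional 250 mM ammonium acetate, often with magnesium, aims to raise c, but for an acidic protein it can raise n severely. Salt may screen a protective charge repulsion, although that explanation is untested.

Each term now dictates a step.

1. To make the areas represent protein alone, purify both samples by size exclusion and subtract blank traces.
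2. To minimize n, use the frozen sample, where g should be small and R approximates n. At pH 8.6, vary ammonium acetate around 100 mM for both samples, and select the lowest repeatable control binding.
3. To bring e near one, add 400 mM sorbitol to the loading buffer and confirm that B stops growing with more. Incomplete elution lowers R.
4. To check c, measure intact masses in the flow-through. Only substantial +162 Da material argues for more salt. This matters because the starting values derive from one enzyme and column type.
5. Examine the bound masses too. Incubation can create unglycated variants that bind, so n may differ between samples and control subtraction cannot fix it.
6. Report R as apparent glycation, with the control value beside it.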